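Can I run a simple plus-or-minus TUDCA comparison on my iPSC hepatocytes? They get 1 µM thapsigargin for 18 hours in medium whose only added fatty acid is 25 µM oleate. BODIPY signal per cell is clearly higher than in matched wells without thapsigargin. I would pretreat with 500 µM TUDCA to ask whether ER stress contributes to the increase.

Yes, go ahead. Chaperone rescue can disappear under a heavy palmitate load, around 200 µM, where much of the lipid accumulates without any added stressor. Your medium has no added palmitate, and your matched wells already show a clear thapsigargin-dependent increase, so you have no load to titrate down. Run oleate with and without thapsigargin, each with and without TUDCA. If TUDCA shrinks the increase, with stable cell counts and lower early stress markers, that supports a contribution from ER stress, bearing in mind that TUDCA has other actions.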